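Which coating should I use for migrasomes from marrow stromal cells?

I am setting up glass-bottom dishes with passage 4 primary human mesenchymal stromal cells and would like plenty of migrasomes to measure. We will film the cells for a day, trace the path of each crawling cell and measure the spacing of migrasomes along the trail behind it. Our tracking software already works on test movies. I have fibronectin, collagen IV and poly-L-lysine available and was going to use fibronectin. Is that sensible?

Best answer: Yes, go ahead with fibronectin.

The choice would need a second look if you simply wanted the most migrasomes per cell, however they were made. These cells also produce them while staying in place, as their edges pull back, and poly-L-lysine can then give a higher total than a coating chosen for migration. However, you are measuring spacing along the trails of crawling cells. Migrasomes around a stationary cell contribute nothing to that measurement, so you need a surface that supports crawling.

Coat at 5 µg/cm². For a glass area of 1.5 cm² covered with 0.25 mL, that means a 30 µg/mL solution. Seed in low-glucose DMEM with 10% fetal calf serum, sparsely enough that trails rarely cross. At about 24 hours, fix with paraformaldehyde, stain with fluorescent wheat germ agglutinin and match the trails to your movies. Confirm some of the vesicles with TSPAN4, because the stain labels membranes generally. Film plenty of fields, since only around a third of cells may carry migrasomes.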